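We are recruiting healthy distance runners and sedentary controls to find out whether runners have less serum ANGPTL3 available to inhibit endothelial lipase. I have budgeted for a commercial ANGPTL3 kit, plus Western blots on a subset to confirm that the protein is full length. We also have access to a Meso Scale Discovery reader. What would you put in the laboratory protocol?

Make trimer concentration your main outcome. Most abundant in healthy serum is a full-length monomer that probably cannot inhibit endothelial lipase. A total kit includes it, and a denaturing blot shows the same band for monomer and trimer.

1. Collect both groups after an overnight fast.
2. Load streptavidin plates with biotinylated 1G12, add serum, and detect with ruthenium-labelled 1G12. Capture uses up a monomer's single epitope, while a trimer has spare copies. Read against verified trimer standards.
3. Quantify ANGPTL3/8 in another assay, because it is about as effective an inhibitor.
4. Run your kit alongside the trimer assay on unspiked sera from runners and controls, sharing one trimer calibrator. Keep the kit if they agree. If it reads much higher, report trimers separately, though cleaved fragments could contribute to that difference.

Should you need a different clone, size-fractionate serum spiked separately with wild-type trimer and L124A monomer. Use the clone only if both raise total signal, in different peaks, and wild type alone clearly raises the same-antibody signal.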